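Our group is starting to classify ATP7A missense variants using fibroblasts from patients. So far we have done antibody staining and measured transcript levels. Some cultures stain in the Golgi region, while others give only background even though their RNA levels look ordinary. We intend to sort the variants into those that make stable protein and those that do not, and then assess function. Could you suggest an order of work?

The most important change is to base that sorting on a Western blot. Staining reveals endogenous ATP7A largely through its accumulation in the trans-Golgi network, so cells with plenty of dispersed protein can pass for nulls. Where transcript is normal, consider a localisation failure ahead of degradation. I would proceed as follows.

1. Image each line with a Golgi marker under two separate conditions, copper removal with bathocuproine disulphonate and copper loading. Always include healthy and ATP7A-deleted fibroblasts. Score loss of Golgi signal in copper as regulated trafficking and persistence as trapping. Leave cultures that never stain unclassified for now.

2. Blot every unclassified culture next to those controls. This step separates missing protein from protein you could not see. A control-strength band shows that the variant is made and maintained but does not accumulate in the Golgi, which makes the line useful for retrieval studies.

3. For faint or absent bands, examine both RNA quantity and the sequence of RT-PCR products spanning the variant exon. A supposed missense allele can skip an exon without any fall in total transcript.

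4. Where protein is low and both RNA checks are normal, investigate instability. Put lysates from 30 °C and 37 °C cultures on the same membrane. Recovery at the lower temperature favours misfolding.

5. Assess activity by introducing variant cDNA into yeast without the Ccc2 copper pump. Verify expression and test growth on iron-limited medium. This assay skips splicing, so a positive result cannot establish that patient cells produce working protein.

The expectation of dispersal is based on limited material, which is another reason to blot each line. It may not hold for truncating alleles, and overexpression or more sensitive imaging may reveal dispersed protein directly. Use fractionation or surface labelling before naming its location, and do not treat these categories as predictions of a patient's outcome or treatment response.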